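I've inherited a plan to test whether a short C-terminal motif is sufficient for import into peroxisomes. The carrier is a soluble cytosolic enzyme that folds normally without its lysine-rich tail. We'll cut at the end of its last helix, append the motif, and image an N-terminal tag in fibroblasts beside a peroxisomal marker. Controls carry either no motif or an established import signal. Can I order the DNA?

Cutting right at a helix makes me pause, since removing material for one reason can disturb something else, and the intended change gets all the blame. Stripping lipids from fixed brain also swells it, which probably inflates the share of MRI contrast credited to lipids.

In a membrane protein, a flush cut can remove the basic residue that probably seats a transmembrane helix. The protein may then stall in the endoplasmic reticulum with a perfectly good motif, and I would need to restore that residue with and without the motif.

But that requires a helix that crosses a membrane. My carrier is soluble, is made in the cytosol, and folds without its tail. Its lysines have no membrane helix to hold, so I don't need lysine add-backs to check membrane anchoring. I'll order the three constructs as drawn.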